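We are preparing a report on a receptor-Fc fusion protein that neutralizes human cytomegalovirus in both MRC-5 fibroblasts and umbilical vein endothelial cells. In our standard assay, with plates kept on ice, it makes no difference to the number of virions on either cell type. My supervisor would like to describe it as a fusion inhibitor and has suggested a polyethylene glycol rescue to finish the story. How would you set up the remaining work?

A virion counted on a cold cell may be merely tethered, without the firmer receptor contact that forms at 37°C. Your protein could prevent that contact and remove half or more of the particles unnoticed. Polyethylene glycol rescue would not exclude this, so measure warm binding first, in both cell types, since they may differ.

1. Treat virus bearing distinct capsid and envelope labels for two hours at 37°C with buffer, inactive Fc protein or a neutralizing dose. Divide it among ice, warm and infection plates.
2. Inoculate the warm plates at 37°C. After 20 minutes, substitute medium containing the same protein, and fix 100 minutes afterward.
3. Without stripping, total the external and internal particles per cell. Treated divided by control is A.
4. Find the proportion of capsids lacking envelope. Treated divided by control is P.

Low A points to impaired stable attachment and low P to impaired penetration, and you may find both. Infection far below A × P leaves something unexplained. Only one inhibitor underpins this temperature concern, so sample early as well to help distinguish poor attachment from degradation.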